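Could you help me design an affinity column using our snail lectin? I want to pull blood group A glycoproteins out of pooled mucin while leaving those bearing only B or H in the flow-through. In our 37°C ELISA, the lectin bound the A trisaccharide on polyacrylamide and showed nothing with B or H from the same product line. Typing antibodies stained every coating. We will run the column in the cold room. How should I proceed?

Your separation depends on the B and H negatives, and both are still unresolved. A lectin can ignore a glycan on one carrier yet bind it on another, however well typing antibodies stain it. Your column will also be cold, which may reveal weak binding. Settle this before committing lectin to resin.

1. Obtain A, B and H on both human serum albumin and polyacrylamide, with precursor chains if available. Short epitopes sometimes fail where longer ones work.
2. Coat the six products and both plain carriers at about 10 µg/ml, and verify coating.
3. Run lectin dilutions at 37°C and 4°C. Subtract the appropriate plain carrier and rank glycans separately for each carrier.
4. Test saliva from A, B and O secretors, alongside nonsecretors. These mixtures provide supporting evidence only.
5. Confirm positives by preincubation with soluble conjugate, beginning around 400 µg/ml, using a non-binder as control.

Build a pilot column if B and H stay blank throughout while A binds. If either binds specifically on either carrier, allow for its capture or choose another lectin. Unexpected saliva binding leaves the question open. There is too little evidence to call albumin generally better, so keep both sets of results.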